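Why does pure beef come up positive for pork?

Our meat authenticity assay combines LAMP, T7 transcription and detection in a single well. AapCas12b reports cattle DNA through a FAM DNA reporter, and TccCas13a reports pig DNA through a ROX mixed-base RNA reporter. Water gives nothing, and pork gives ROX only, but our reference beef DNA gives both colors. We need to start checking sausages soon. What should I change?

The usual first move is to replace the reagents and buy fresh beef DNA. That won't help if cattle-activated AapCas12b is cutting your ROX reporter, as it can with many RNAs. Water stays dark because it never activates the enzyme.

Some labs run your pair without interference, so confirm the cause. Use abundant synthetic cattle target in the full mix, a mix without Cas13a, and a mix without Cas12b, each beside a no-target reaction. If ROX needs activated Cas12b and survives removal of Cas13a, the reporter has to change.

Choose poly(U), which AapCas12b spares, and detect pig with HheCas13a, which prefers it. Screen primers and guides before committing, since HheCas13a does not always give usable one-pot signal. Try 80 nM of each enzyme–guide complex, 4 µM poly(T) DNA reporter and 1 µM poly(U) for an hour at 56 °C. Test neither target, each alone and both, requiring baseline ROX with abundant cattle target alone.

Keep TccCas13a only for an internal control, and skip BrCas12b, which also cuts RNA.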